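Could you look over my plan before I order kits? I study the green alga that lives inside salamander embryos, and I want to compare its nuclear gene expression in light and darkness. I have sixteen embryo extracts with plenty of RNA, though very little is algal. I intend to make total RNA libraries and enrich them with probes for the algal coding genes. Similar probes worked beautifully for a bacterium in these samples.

Add poly(A) selection before building the algal libraries, then capture. Even where bacterial reads come out about 90% coding, probes can leave a eukaryote full of multimapping rRNA. Without selection, budget for just 20-30% of algal-mapped reads being countable, nearer 20% with so little alga. With it, budget for roughly half. Divide your desired counts by the product of that fraction and the algal-mapped fraction to get depth, then allow for duplicates. Not every lab sees this, so check coding and rRNA shares in your most alga-poor embryo first, with multimappers retained.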